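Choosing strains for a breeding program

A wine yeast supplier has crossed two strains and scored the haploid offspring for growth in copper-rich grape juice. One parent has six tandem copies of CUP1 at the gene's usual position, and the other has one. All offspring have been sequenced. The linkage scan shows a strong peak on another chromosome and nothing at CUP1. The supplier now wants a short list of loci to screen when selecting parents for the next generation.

Before dropping CUP1, count its copies in every scored offspring. Arrays can change size within one cross while flanking markers stay the same, hiding a useful effect from the scan. Divide mean deduplicated depth over the repeat by depth over single-copy flanks, preferably using the assayed cultures. Then regress growth on copies separately for each allele at the strong peak. Drop CUP1 only if both confidence intervals exclude a worthwhile gain. If dosage helps, select parents by measured count together with the responsive allele, and recount each generation, since this array's stability is unknown.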